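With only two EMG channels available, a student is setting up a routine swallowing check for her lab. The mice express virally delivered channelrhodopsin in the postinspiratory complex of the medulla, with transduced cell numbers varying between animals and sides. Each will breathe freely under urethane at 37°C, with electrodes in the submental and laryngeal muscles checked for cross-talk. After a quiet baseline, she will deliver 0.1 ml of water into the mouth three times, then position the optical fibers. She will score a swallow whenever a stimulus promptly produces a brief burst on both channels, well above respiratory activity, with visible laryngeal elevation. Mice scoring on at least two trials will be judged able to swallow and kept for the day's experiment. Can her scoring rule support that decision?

The decision is a modest one, namely whether each mouse can swallow before the experiment begins. The main question is whether something else could satisfy the rule. Both muscle groups can be active during breathing, and water near the larynx can provoke a gasp or an expiratory reflex. Without a diaphragm channel, the student cannot see the respiratory pause that accompanies a swallow. However, she requires a prompt, brief burst in both muscles, well above respiratory activity, together with visible laryngeal elevation. A gasp tends to draw the larynx downward, and jaw or tongue movement alone should not give that combination. Cross-talk could make one muscle look like two, but it has been checked, and the visual criterion is independent of the electrodes.

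The variable channelrhodopsin expression would matter if light were the stimulus, because a poorly transduced mouse could then fail despite swallowing normally. Here the stimulus is water, which acts through the animal's own sensory pathways, and the trials finish before the fibers are positioned. Neither the efficiency of optical activation nor damage from fiber placement can affect who passes. Passing will not show that light can evoke a swallow, but she is not making that claim.

A capable mouse might also be wrongly rejected. Anesthesia can dampen the reflex, but 0.1 ml is an ample stimulus for a mouse, temperature is controlled, and requiring two of three trials allows for one misplaced delivery. An animal that repeatedly gives no recordable swallow under the anesthetic and electrodes used for the experiment is reasonably excluded. The generous volume may evoke several swallows or some airway clearing, which would complicate measurements of number or timing, but she needs only to see that a swallow occurred. For the same reason, a third channel describing coordination with breathing would not change the decision.

The rule combines a natural stimulus with electrical and visible evidence of the response, and requires that it be repeated. It supports the decision to keep a mouse, and she should proceed as planned.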